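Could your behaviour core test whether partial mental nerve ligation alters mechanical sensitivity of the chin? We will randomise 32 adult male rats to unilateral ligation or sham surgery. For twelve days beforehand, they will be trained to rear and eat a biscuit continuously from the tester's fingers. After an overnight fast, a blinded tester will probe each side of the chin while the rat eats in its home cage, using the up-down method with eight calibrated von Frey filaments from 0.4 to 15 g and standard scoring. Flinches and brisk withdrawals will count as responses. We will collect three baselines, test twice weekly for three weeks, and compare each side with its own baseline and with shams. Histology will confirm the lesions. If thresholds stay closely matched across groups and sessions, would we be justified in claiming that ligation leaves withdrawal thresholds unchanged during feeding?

Closely matched thresholds are informative only if the test could have returned different ones. Randomisation and blinding make allocation and scoring bias unlikely explanations for a match, while histology excludes a missed nerve. Three baselines and six postoperative sessions also make it unlikely that a sustained change within those three weeks would fall between measurements.

The state of the animal is more troubling. A fasted rat, trained for twelve days to keep eating from a hand, has a strong reason to ignore a filament. Feeding itself suppresses withdrawal responses, and the chin is already moving and receiving tactile input as the rat chews. Restricting the claim to thresholds during feeding acknowledges this suppression, but does not ensure that those thresholds lie within reach of the filaments.

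What happens when a rat ignores the strongest one? Standard up-down scoring assigns the cutoff, here 15 g, and that number enters the analysis as though it had been measured. If feeding raised the true threshold to 60 g and ligation lowered it to 25 g, both would be recorded as 15 g. Numbness would be equally invisible. Sides, groups and sessions would agree beautifully, and neither the shams nor the baselines would correct the error, because they would share the same ceiling. The facts do not establish that this will occur, but the design favours it, and unusually tight agreement would strengthen the suspicion.

Matching values alone would therefore not justify the claim. Before any surgery, a few trained, fasted rats should be tested while eating, with their raw response sequences inspected for reversals comfortably below 15 g. If those appear consistently, the study can proceed, and a sufficiently narrow confidence interval around the group difference could support a null result. If most rats eat through the top filament, the stimulus range or feeding procedure must be revised before all 32 are committed, since the only defensible finding would be that thresholds exceeded the range tested.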